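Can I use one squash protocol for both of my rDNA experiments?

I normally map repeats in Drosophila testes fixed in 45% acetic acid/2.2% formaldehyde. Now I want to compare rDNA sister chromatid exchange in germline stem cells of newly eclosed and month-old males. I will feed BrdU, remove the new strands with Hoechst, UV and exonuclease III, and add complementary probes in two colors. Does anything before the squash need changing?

Yes, the fixative does. Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water, which gives 13% acetic acid/4% formaldehyde. Apply it for 4–5 minutes after swelling the testes in 0.5% sodium citrate, then squash normally.

For mapping, you denature all the DNA with heat, so 45% acid is fine there. Your new experiment needs single-stranded DNA to appear only where a BrdU-containing strand was removed. Strong acid can spoil that within minutes, most likely by creating breaks that admit exonuclease III to either strand. A probe can then bind both sisters, and your age comparison could include false exchanges and miss real ones.

Before comparing ages, process males that never ate BrdU, including the UV and enzyme steps. Expect almost no signal. If you see some, reduce the acid further while keeping usable spreads. Labeled chromosomes without an exchange should carry one color on each sister. The control matters because 13% is a working concentration and has not been shown to be the best one.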